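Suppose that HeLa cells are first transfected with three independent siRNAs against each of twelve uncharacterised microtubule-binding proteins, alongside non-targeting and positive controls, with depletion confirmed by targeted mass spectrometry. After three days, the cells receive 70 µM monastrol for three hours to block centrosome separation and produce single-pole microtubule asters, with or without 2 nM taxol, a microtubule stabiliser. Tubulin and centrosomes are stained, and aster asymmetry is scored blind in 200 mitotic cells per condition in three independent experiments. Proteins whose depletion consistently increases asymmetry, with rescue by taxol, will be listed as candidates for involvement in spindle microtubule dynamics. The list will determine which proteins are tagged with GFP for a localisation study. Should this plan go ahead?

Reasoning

Monastrol inhibits the kinesin Eg5, so besides keeping centrosomes together it holds cells in mitosis. A long arrest could distort asters, but three hours is short for HeLa cells, and the non-targeting controls spend the same period in the drug. A knockdown might also weaken the arrest or slow mitotic entry. That would mainly make mitotic cells scarcer, and since we score 200 per condition, it would cost microscope time without itself making their asters lopsided.

Taxol deserves more thought, because it accumulates in cells and can reorganise microtubules into bundles and extra asters. Those effects generally need much higher doses, whereas 2 nM mainly damps growth and shortening, which is the action we want. It could conceivably make asters somewhat rounder whatever caused the asymmetry, so rescue would not prove that a protein acts directly on microtubule ends. However, the controls will show what taxol does alone, and we are only claiming candidate involvement in dynamics.

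The siRNAs can also silence unintended transcripts through their seed regions. Independent siRNAs have largely different unintended targets, so it is unlikely that all three would produce the same taxol-sensitive defect by accident. Mass spectrometry confirms that the intended protein has fallen, and any general stress from transfection is shared with the non-targeting control.

Then there is the chance that three days of depletion alters centrosome number or cell shape, making an aster look displaced for other reasons. The centrosome stain lets us see extra or separated poles, and a gross structural defect is unlikely to be reversed by three hours of weak stabilisation. Blind scoring and three independent experiments guard against bias and a single odd transfection. An occasional indirect hit would cost us one GFP construct in a study intended to characterise it further.

We can be fairly confident that none of these risks undermines a shortlist of this kind, so the plan should go ahead as written.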